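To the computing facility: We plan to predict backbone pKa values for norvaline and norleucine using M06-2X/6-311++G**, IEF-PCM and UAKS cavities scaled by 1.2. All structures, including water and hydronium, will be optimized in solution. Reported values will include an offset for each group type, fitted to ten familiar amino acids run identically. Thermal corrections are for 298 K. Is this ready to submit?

Reply: People often fear that zwitterions will collapse to neutral forms, but your optimization in solution addresses that. The other consideration is that you are comparing charge states whose electrons protrude from their cavities to different extents. Imperfect treatment of that density can shift predictions systematically. It probably helps explain why raw IEF-PCM amino acid values run high, and why D-PCM with explicit compensation (`ICOMP=4`, `G03Defaults`) does better when nothing is fitted.

For a common shift to hurt, though, it has to survive into the reported number. Your offsets, drawn from closely related compounds, absorb it. Under those conditions IEF-PCM can equal or beat compensated D-PCM.

Please submit as written. Use the same settings for the ten references and both targets, apply the carboxyl and amino offsets, and quote the residual scatter with your predictions.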